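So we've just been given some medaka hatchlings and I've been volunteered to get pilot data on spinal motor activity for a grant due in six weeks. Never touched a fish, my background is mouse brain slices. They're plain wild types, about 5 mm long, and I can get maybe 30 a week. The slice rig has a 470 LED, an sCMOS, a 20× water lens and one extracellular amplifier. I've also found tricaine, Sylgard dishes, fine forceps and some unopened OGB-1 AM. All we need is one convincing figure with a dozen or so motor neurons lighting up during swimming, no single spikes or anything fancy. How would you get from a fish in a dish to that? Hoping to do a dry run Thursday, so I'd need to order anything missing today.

I'd load the motor neurons from muscle, then image a paralyzed fish while recording a motor nerve. Try your OGB-1 AM as a bath alongside dextran backfills. Both are zebrafish methods, so expect some tuning for medaka.

Today, order Calcium Green-1 AM, Calcium Green-1 or OGB-1 dextran (10,000 MW), α-bungarotoxin, low-melting agarose, 25 µm tungsten wire for pins, and 20% Pluronic F-127 in DMSO. Check that you have GFP filters, a dissecting scope and animal approval covering hatchlings, and borrow a pressure injector.

On Wednesday, anesthetize ten fish in 0.02 to 0.03% buffered tricaine and lay them on damp agarose. Using a fine, broken-back pipette, inject about 1 nl of 20 to 25% dextran into each of three or four adjacent midbody segments. Let them recover overnight in the dark.

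On Thursday, dissolve 50 µg of AM dye in 20 µl of Pluronic/DMSO and dilute 1:50 in the saline below. Anesthetize uninjected fish and peel the midbody skin, leaving the muscle intact because uptake is probably through its motor axons. Bathe for a full hour in the dark, then wash. In zebrafish, Calcium Green-1 AM labels mostly motor neurons this way. OGB-1 and medaka may differ, so check against a red dextran backfill before claiming identity.

Anesthetize the best-labeled fish and pin it labeled side up through the notochord. For backfills, peel the skin from a few segments behind the injection. Apply 1 mg/ml bungarotoxin for about ten minutes. Rinse for at least 15 minutes, since tricaine abolishes swimming, in room-temperature saline containing (in mM) 134 NaCl, 2.9 KCl, 2.1 CaCl₂, 1.2 MgCl₂, 10 HEPES and 10 glucose, pH 7.8.

Place a 30 to 50 µm suction electrode on a boundary between muscle segments and filter at 100 to 3,000 Hz. Rhythmic bursts are your evidence of swimming. Image at 20 Hz with dim light, record the frame pulses, and evoke swims with a water puff or brief shock. Stronger stimuli recruit more cells. For the figure, show the labeled somata beside their ΔF/F traces, aligned to the nerve recording. Getting a dozen in one plane may take several batches.

If both methods are still poor after two weeks, inject 1 mM OGB-1 AM with Pluronic directly into the cord, wait an hour, and call the cells ventral spinal neurons.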